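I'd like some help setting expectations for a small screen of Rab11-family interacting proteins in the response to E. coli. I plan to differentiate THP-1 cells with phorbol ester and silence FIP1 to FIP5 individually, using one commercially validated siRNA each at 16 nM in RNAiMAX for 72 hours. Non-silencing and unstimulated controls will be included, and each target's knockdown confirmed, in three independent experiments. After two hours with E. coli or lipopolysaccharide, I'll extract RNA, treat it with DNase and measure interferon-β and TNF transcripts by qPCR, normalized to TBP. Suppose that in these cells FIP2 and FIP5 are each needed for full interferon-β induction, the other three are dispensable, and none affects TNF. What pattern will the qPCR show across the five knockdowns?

If this screen misled me despite good controls, I'd look first at siRNA specificity, since confirming each intended knockdown doesn't show what else fell. The FIP2 siRNA might also lower the related FIP5, for example. That would require substantial sequence matching or a chance seed effect strong enough to deplete the protein, which is unlikely for a validated siRNA at 16 nM. And because both proteins are needed here, it would only deepen a reduction that was already real. To change the pattern, one of the other three siRNAs would have to hit something required, and I see no particular reason to expect that. Running all five FIP assays on the same cDNA would cheaply check for cross-silencing.

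I'd also consider protein persisting after its transcript has fallen. Seventy-two hours is normally enough for useful depletion, so residual protein should soften the effects without hiding them. Two hours of stimulation suits both transcripts.

I expect FIP2 and FIP5 knockdown each to reduce interferon-β induction relative to the non-silencing control, probably partially, with E. coli and with lipopolysaccharide. FIP1, FIP3 and FIP4 knockdowns should resemble the control, and TNF should be induced about normally in all five.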